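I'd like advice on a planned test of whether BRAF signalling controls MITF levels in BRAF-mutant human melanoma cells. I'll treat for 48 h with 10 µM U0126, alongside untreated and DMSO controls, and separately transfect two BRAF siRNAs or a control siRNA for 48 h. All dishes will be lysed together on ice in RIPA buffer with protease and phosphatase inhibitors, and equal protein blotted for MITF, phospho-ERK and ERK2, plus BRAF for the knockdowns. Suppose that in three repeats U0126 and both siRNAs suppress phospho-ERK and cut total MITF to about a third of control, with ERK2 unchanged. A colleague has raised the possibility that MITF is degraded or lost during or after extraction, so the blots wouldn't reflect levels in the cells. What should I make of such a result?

I'll follow an MITF molecule through the experiment. For up to two days it lives in a cell with either active or suppressed ERK signalling. MITF turns over within hours, so its abundance has ample time to adjust. Then the cell is chilled and dissolved. Its contents are diluted, ATP-dependent ubiquitination and proteasomal degradation largely stop, and inhibitors restrain the other proteases and phosphatases. A few minutes of cold handling gives it little chance to respond.

Could it still disappear in the tube? Some might, but equal fractional losses would leave the ratio unchanged. To create this result, treated lysates would have to lose about two thirds of their MITF relative to controls processed alongside them, repeatedly, after both a drug and two siRNAs. Stable ERK2 doesn't prove that a more fragile protein survived, but I see no likely source of such selective loss. Indeed, ERK phosphorylation tends to promote MITF turnover, so any lingering degradation should, if anything, affect the controls more.

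Could it instead stay on chromatin and be discarded with the pellet? Phosphorylation can alter a transcription factor's associations, but RIPA generally extracts such proteins well, and most of the MITF would have to become insoluble specifically after treatment. That seems unlikely. Lysing a dish per condition directly in hot SDS buffer would answer the colleague, though the interpretation needn't wait for it.

I would take the result as a real fall in cellular MITF and conclude that BRAF–MEK–ERK signalling is needed to maintain its level in these cells over 48 hours. Agreement between U0126 and two independent siRNAs, with BRAF knockdown confirmed, makes an off-target explanation unlikely. The blots don't establish whether the control is direct, or whether it acts through transcription or protein stability, so MITF mRNA and an earlier time course would be the natural next steps.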